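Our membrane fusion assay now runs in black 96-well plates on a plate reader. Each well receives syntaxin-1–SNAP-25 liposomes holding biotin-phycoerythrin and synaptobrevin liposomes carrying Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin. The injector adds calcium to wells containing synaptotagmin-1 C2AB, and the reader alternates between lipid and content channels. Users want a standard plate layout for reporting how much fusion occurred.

Both signals can depend strongly on which population carries which probes, especially with C2AB. Replicate wells all share that dependence, so every plate needs both labeling orientations.

1. Make a second liposome pair with the lipid dyes and Cy5-streptavidin on the syntaxin-1–SNAP-25 side and biotin-phycoerythrin inside the synaptobrevin liposomes. This changes only probe placement.
2. Use 1.5 mol% of each dye, load content probes at 4 µM, and mix 0.25 mM lipid per population. Excess Cy5-streptavidin may increase content asymmetry.
3. Compare corresponding batches for lipid concentration, protein incorporation, size and spectra with and without detergent, because mismatches can imitate a labeling effect.
4. Put both pairs in neighboring wells for every condition, and repeat with independent preparations to establish ordinary variability.
5. Add 5 µM unlabeled streptavidin to block leaked probe. Omit it from content detergent calibration wells, where it would suppress the maximum.
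6. Report each orientation separately. If they differ beyond preparation variability, neither value nor their average gives the extent of fusion. Agreement supports fusion, provided contents mix and the signals are calibrated.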